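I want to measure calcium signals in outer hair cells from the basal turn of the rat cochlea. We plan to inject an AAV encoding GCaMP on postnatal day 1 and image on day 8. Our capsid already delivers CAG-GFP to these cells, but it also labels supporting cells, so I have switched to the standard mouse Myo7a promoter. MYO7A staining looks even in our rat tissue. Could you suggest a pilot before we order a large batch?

Build the pilot around a different promoter. In mice, the standard Myo7a fragment tracks just the canonical isoform. It works well in inner hair cells, poorly in apical outer hair cells and hardly at all in basal ones, which seem to obtain MYO7A from another transcription start. Antibodies pool the isoforms, so even staining cannot vouch for this fragment. The direct reporter evidence is limited and comes from mice, and viral versions are inconsistent in outer hair cells, so check the pattern in your rats.

1. Set the acceptance criterion now. You need usable GCaMP signal in basal outer hair cells on day 8.

2. Make small batches with Pou4f3 or Myo15 regulatory elements driving GCaMP. Check which transcript each fragment belongs to, what its own reporter data show, and whether the cassette fits in AAV. Both are candidates that need testing, including for sufficiently early onset. The downstream Myo7a start region is not a validated substitute.

3. Include CAG-GCaMP as a delivery control, and your present construct if you want to see its behavior directly. Match the capsid, dose, route and injection age.

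4. Collect cochleae on day 8, stain for GFP to detect the sensor, and counterstain for MYO6. Image the apex, middle and base without changing settings.

5. Score inner and outer hair cells separately in each turn. Record the positive fraction and sensor intensity divided by MYO6 intensity, after confirming that MYO6 is as even in rats as it is in mice. Bright inner hair cells do not count toward your criterion.

6. Where a candidate fails at the base, consult the CAG control. If CAG works there, suspect the promoter. If both fail, address delivery first.

7. Confirm live responses in basal outer hair cells with the best candidate, then order the large batch.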